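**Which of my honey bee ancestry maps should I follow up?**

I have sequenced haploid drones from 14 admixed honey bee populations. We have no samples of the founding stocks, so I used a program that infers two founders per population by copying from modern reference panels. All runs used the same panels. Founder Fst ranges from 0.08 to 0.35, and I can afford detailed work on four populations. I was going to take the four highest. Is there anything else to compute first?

**Best answer:** Yes, compute Rst. Your program separates founders by their differing affinities to the references. Founder Fst doesn't capture that, and across natural populations it may tell you virtually nothing about expected accuracy.

Label every segment with its likelier founder, a or b, and skip runs where one founder gets almost nothing. Get Weir–Cockerham Fst from each founder to each panel, using the sample size at each SNP and dividing summed numerators by summed denominators. For each panel, square the difference between its two Fst values and divide by their mean. Average those scores to get Rst.

Favour populations that do well on both Rst and expected r². With drone ancestry probabilities X over G sites, the latter is about [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G].

Be wary of confident calls with low Rst, particularly when both founders have the same closest panel. Still, Rst is a rough diagnostic without a fixed cutoff, and the evidence is slim and from humans. Before spending your budget, simulate mixed bees and see how well you recover their ancestry with the real parent populations excluded from the references.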